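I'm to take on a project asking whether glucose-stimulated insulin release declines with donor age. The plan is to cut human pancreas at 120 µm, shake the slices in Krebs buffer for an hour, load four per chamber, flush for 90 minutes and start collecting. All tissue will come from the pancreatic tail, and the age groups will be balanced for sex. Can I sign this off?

I notice that we'd be reading a supposedly native property right after applying considerable force. Cells treat force as a signal, and their reaction outlasts it. Merely sealing a pipette onto a cultured neuron leaves some neighbours unusually excitable for minutes, so early recordings misrepresent them.

Our blade is a much cruder pipette. I couldn't guess the direction or duration from neurons, but slices are known to respond weakly to glucose on the day they're cut, probably from passing stress. We'd understate donor function. If older tissue takes cutting harder, which I don't know, we might also mistake that for ageing of normal secretion.

So I won't sign yet. Our two and a half hours of shaking and flushing are unlikely to restore the response. I'll add about 24 hours of recovery for every donor, on gas-permeable dishes to keep the cores oxygenated. That means 30 °C, at most three slices in 1 mL with protease inhibitors, and someone to change the medium every 8–12 hours.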